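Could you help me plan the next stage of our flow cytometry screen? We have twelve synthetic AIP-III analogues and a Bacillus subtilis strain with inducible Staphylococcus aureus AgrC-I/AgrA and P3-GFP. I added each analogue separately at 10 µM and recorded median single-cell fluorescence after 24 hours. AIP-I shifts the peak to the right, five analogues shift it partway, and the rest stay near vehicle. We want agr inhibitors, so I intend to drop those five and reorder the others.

Keep all twelve for now. Their parent, AIP-III, inhibits group-I S. aureus, yet by itself it can drive a B. subtilis reporter about 70% as far as AIP-I does. Close analogues can behave similarly, so you might discard useful inhibitors. This behaviour belongs to the cells, and a cytometer will see it too.

1. Define F as median fluorescence minus that of GFP-free cells, with fixed gates and detector settings. You are already measuring individual cells, so do not divide by OD600.
2. Record uninduced cells, induced cells with vehicle, and induced cells with saturating AIP-I. AgrA's basal activity may put the last two only twofold apart. If the vehicle peak is bright, examine an AgrA-only strain and try less inducer, checking growth and inhibitor responses again.
3. Run AIP-II, AIP-III and another established inhibitor separately. Expect AIP-II at or left of vehicle and AIP-III closer to AIP-I.
4. Score each analogue as (F_sample − F_vehicle)/(F_AIP-I − F_vehicle), leaving negative numbers in. Even a score of one-half to two-thirds is compatible with native inhibition.
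5. Mix each of the twelve with AIP-I and compare with AIP-I alone. This is the main experiment you are missing. You could start with 1 µM analogue against 200 nM AIP-I, though those amounts come from the S. epidermidis system and may need adjusting. An analogue that moves the peak right alone but left in competition is a partial agonist here and stays on your list.
6. Titrate the contenders, because a single high concentration can conceal large differences.
7. Test them in a group-I S. aureus reporter before reordering, including the five even if they compete poorly. B. subtilis with the complete operon can miss inhibition by AIP-III itself.

My estimates rest on a limited set of peptides and constructs, so let your controls establish the sizes on your instrument.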